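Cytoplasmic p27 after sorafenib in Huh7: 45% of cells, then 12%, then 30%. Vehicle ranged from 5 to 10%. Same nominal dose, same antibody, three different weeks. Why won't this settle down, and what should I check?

My best bet is that the cells are in a different state each week. Your vehicle is fairly steady and all three runs go up, so the effect is plausible, but its size depends on something uncontrolled. I'd check these in order.

1. Density and growth history may differ. Both p27 abundance and location follow the cell cycle, and Huh7 cells change with crowding and passage. Seed counted cells from a subconfluent flask, treat 24 hours later at about 50% confluence, and keep treatment time and passage range fixed.
2. The effective dose may vary. Sorafenib binds serum proteins heavily and precipitates readily. Use one serum lot and percentage, take single-use DMSO aliquots, mix into warm medium and look for crystals.
3. You may be counting dying cells. These leak nuclear proteins, and washing removes a different fraction each time. Co-stain for cleaved caspase-3, score positive cells separately and record cell numbers.
4. Staining or scoring may drift. A modest shift near your cutoff can swing the percentage enormously. Fix in 4% formaldehyde for 15 minutes, standardize permeabilization and exposure, and measure nuclear and cytoplasmic intensities automatically in several hundred cells. Inspect both, since nuclear loss can masquerade as cytoplasmic gain.

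Start with the images you already have. Run all three sets through one analysis, normalized to each vehicle. If the gap closes, it was scoring. Otherwise, see whether the response tracks vehicle-well density or condensed nuclei.

Next, run one plate at roughly 30, 60 and 90% confluence with vehicle, old stock and fresh stock, and stain everything together. Blot parallel wells for phospho-ERK at two hours. Uneven suppression points to drug delivery, while equal suppression with different p27 responses points to cell state.

If it still wanders, test for mycoplasma, thaw an early vial and confirm that p27 siRNA removes the cytoplasmic signal. Then run a dose response, since you may be on its steep part, where small differences have large effects.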